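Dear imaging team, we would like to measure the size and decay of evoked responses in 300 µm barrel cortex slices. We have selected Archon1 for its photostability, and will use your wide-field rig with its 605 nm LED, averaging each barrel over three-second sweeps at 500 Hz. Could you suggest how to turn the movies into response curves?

Dear colleagues, averaging a barrel collects light from much besides your indicator, and a background that weakens during a measurement cancels part of any real increase. Growth readings in wood hydrolysate suffer this way: bacteria lighten the dark medium, probably by degrading it, and so conceal their own rising turbidity.

For you, waning tissue fluorescence could eat into the depolarising signal, making responses seem smaller and briefer than they are.

Please do not count on Archon1's record in single cells under strong lasers, which does not predict drift in this kind of recording. The data are sparse, but allow for losing 4–5% per sweep, about twice the evoked response, probably from autofluorescence fading.

Collect unstimulated sweeps in each field with the same light and duration. Subtract them from the stimulated sweeps and divide by resting fluorescence, then confirm that another unstimulated sweep corrects to a flat line. Bring an unlabelled slice too, so that we can estimate how much brightness and drift the tissue supplies.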